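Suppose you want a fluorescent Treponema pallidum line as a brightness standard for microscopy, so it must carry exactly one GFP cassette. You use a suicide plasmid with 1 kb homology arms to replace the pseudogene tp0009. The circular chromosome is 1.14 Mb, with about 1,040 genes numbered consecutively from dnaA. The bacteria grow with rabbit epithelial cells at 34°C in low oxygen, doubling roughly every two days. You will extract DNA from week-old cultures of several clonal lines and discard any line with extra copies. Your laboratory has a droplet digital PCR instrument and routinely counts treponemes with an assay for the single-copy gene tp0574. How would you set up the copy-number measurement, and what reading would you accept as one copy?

The obvious measurement is GFP divided by tp0574, but first consider where those targets sit. Numbering starts at dnaA, so tp0009 should lie very close to the replication origin. Gene 574 of about 1,040 lies roughly halfway round the circle, near the expected terminus.

That matters because a replicating chromosome copies your cassette early and tp0574 late. A correct line could therefore read above one, approaching two if most chromosomes are partway through a round. The two-day doubling time might seem reassuring, but the bias depends on the fraction of the cycle spent replicating, and slow growth does not guarantee that this fraction is small. Nor can you assume that week-old cultures have stopped dividing. An assay that counts treponemes adequately could thus make you discard good lines.

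A reference beside the insertion removes this problem because both targets are copied almost together. It must lie outside the homology arms, so that an integrated plasmid cannot duplicate the reference along with GFP.

Other concerns are smaller. Rabbit DNA should not amplify with specific primers, and the suicide plasmid should have been diluted away during cloning and passage. Droplet counting is also precise enough to distinguish one copy from two at sensible loading. Tandem cassettes are a real exception, because copies on the same DNA fragment enter one droplet and count as one.

I would run a duplex droplet assay for GFP against dnaA, which is only about ten kilobases away, and accept a ratio of 0.8 to 1.2 as one copy. A second cassette should give about two if nearby, or roughly 1.5 to two if distant, so reject lines in that range. Digest the DNA beforehand with an enzyme that separates any tandem copies while sparing both amplicons, and repeat any borderline reading. I am confident in this design, although I cannot predict how large the bias against tp0574 would actually be.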